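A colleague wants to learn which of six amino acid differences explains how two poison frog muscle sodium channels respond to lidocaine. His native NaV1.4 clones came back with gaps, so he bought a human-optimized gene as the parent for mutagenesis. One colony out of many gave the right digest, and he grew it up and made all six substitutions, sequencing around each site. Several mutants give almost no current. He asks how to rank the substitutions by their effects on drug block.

The ranking must wait until the plasmids are verified. A channel gene that rearranges in E. coli can keep doing so after commercial optimization, and the scarcity of correct colonies suggests that this one does. Local reads would miss distant deletions. Small currents alone prove nothing, because intact frog channels can express weakly.

He should fully sequence the parent and the actual transfection preparations. Screening more colonies at 30 °C in a strain for unstable DNA is cheap, but may not suffice. If independent clones keep rearranging, he should rebuild the parent to differ as much as possible from the native DNA while encoding the same protein.

Starting from directly sequenced cDNA, he should choose the most different synonym for every codon, breaking ties away from the purchased gene. He should then remove repeats, promoter-like motifs, GC extremes and rare-codon runs, confirm the translation, and order with optimization off. Evidence for this remedy is limited, so each remade mutant needs full sequencing after regrowth. Only verified constructs with currents clearly above mock controls should enter the lidocaine comparison.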